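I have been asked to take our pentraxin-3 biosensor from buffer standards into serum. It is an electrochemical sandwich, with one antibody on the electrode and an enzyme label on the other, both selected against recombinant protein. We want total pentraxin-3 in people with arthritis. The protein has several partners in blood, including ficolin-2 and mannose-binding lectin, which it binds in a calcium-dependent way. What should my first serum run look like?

I should split the serum and measure it with and without 5 mM EDTA in the diluent. Pentraxin-3-depleted serum and a mid-curve recombinant standard will get the same two treatments, all on duplicate electrodes in one session.

My reason comes from complement C1r. Two nanobodies can each bind purified C1r/C1s tightly in calcium and still give no sandwich ELISA signal from untreated serum. That pair works on serum at 1:100 with 5 mM EDTA, or on EDTA plasma. My own view is that the assembled C1 complex keeps the nanobodies from reaching C1r. I can't assume that pentraxin-3 will follow suit, but its calcium-dependent partners make the question worth twelve electrodes. Going straight to untreated serum could have me rebuilding a perfectly good sensor.

I want to see a higher serum current, a depleted control close to blank and a standard that still responds. Anything less, and EDTA stays out while I pursue other reasons for any weak signal. With all three, I will keep it and move on to spike recovery and serial dilutions.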